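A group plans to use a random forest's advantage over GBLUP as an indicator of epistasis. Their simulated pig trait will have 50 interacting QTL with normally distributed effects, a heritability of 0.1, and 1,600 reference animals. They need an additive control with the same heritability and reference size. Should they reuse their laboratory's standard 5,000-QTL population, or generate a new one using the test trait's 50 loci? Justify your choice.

**Model answer:** The two models differ in more than one ability. The forest can represent interactions, but it can also concentrate on a few predictors. When a method has two possible routes to success, its victory points to one of them only if the control leaves the other equally available.

With 50 loci, a few large ones explain much of the variance, and trees probably profit from this while GBLUP, with one prior variance for all markers, cannot. The standard population removes that opportunity along with the interactions. The forest could then win on the test trait and lose on the control through QTL number alone, and the group would wrongly credit epistasis.

They should generate the new control. A tuned forest can beat GBLUP with about 50 QTL even when gene action is purely additive. Small references of 1,000–2,000 and a heritability of 0.1 encourage this, so noisy data offer no protection. Moving to thousands of QTL costs the forest considerable accuracy and GBLUP almost none. The group should keep the same loci, allele frequencies and additive effects, tune separately, and run about 20 paired replicates. Only a forest advantage exceeding that in the matched additive control should count as evidence of interactions.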